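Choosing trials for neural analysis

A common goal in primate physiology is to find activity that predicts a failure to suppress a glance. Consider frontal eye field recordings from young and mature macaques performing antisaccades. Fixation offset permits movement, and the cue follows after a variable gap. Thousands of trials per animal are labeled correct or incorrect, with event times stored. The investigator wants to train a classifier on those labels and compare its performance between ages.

The labels must be sorted before any classifier is trained. An error may be an unlucky guess, a glance captured by the cue or a lapse of the rule. Their proportions depend on response timing, so an apparent neural difference between ages may reflect different mixtures of trials.

Compute saccade onset minus cue onset for all trials, including the fastest. For each animal and age, pool the gaps and graph the fraction correct in sliding 20–40 ms windows. The initial stretch near 50% identifies guessing. A trough below chance, usually around 100 ms, marks capture. Errors should be treated as mostly lapses only once that particular curve has flattened.

Compare the curves first, chiefly by when they regain 75% accuracy. Then train the classifier on correct and incorrect trials from the trough and recovery, matched for processing time. Analyze plateau errors separately.

Timing cannot prove the cause of any single error, and laboratories have obtained differing results. Locate these regions in the data at hand, and test whether conclusions survive shifting their boundaries.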